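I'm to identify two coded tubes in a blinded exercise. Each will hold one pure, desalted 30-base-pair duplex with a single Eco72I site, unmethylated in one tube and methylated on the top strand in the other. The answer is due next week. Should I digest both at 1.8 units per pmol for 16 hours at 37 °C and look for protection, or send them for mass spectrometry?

The obvious worry is salt inhibiting the enzyme, but both stocks will be desalted. More interesting is my reliance on a small modification to stop a reaction, since such blocks often leak, and the leak misleads anyone who scores it as zero. It will leak here. Eco72I cuts roughly half of hemimethylated DNA under these conditions, whichever strand is marked, so equating cut with unmethylated would give a badly wrong percentage.

But I don't need a percentage. I know there is one pure duplex of each kind. The unmethylated one will be cut completely, while the other will keep a substantial full-length band, and losing half of that band can't reverse the assignment. I'll do the ordinary digest, run the two side by side, and name the tube with surviving DNA as the methylated one.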